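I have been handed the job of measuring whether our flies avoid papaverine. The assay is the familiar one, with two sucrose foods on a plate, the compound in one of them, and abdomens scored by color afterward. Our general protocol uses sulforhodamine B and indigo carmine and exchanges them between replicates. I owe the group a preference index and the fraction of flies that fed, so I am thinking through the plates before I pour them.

Both numbers depend on every meal leaving a visible color. That is doubtful for indigo carmine in papaverine food, where the blue can dwindle with time. If I used that pairing, I could log a papaverine eater as unfed and a purple fly as red. I would see too much avoidance and too little feeding, and averaging with the opposite pairing would still leave half the distortion.

So I will drop the exchange. Papaverine always gets sulforhodamine B at 0.5 mg/mL, and plain sucrose always gets indigo carmine at 0.25 mg/mL. I can still alternate positions. Since this leaves dye preference uncanceled, I need separate plates with plain sucrose in both colors.

My index will be (red − blue)/(red + blue + purple), negative for avoidance. I will report colored flies over total flies beside it and accept plates at 50% or above.

I have only a qualitative observation to go on, with no rate or mechanism. I will therefore keep fly-free samples of each dye, with and without my highest dose, and compare them at pouring and at scoring.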